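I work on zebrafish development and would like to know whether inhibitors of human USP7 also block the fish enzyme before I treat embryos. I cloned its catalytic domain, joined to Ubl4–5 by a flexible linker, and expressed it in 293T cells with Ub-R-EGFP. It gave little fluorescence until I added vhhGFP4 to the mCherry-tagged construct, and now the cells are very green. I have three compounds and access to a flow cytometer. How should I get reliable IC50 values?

First make sure the fluorescence requires catalysis. Tightly tethered USP7 can preserve this reporter almost fully even when dead, so effective compounds could appear to miss the fish enzyme. A nanobody-only control understates that background, and subtracting the real background leaves hardly any range. The remedy is to weaken the tether. Support for this comes from truncated USP7 and USP28 in 293T cells, so validate your ortholog as follows.

1. Build vhhGFP4(R35Q), followed by mCherry and your enzyme. The arginine to change sits immediately before the conserved framework 2 tryptophan. Prepare E103Q separately as a fallback. Avoid the double mutant, which loses useful recruitment.

2. For the original nanobody and each mutant, transfect active, catalytically dead and enzyme-free versions with the reporter. Include untethered enzyme and reporter cells that receive no fusion plasmid.

3. Account for expression by sorting the transfected events into logarithmic mCherry bins. Fit mean EGFP against mean mCherry with a four-parameter logistic curve. Set an EGFP threshold from the untransfected cells and interpolate M, the mCherry level at which each curve crosses it. Relative activity equals M(reference)/M(test), with the original active fusion as a convenient reference.

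4. Keep the variant that best separates active from dead enzyme while staying bright. This is the decisive comparison. A bright dead fusion calls for weaker binding, whereas an active fusion resembling untethered enzyme means you have gone too far.

5. Confirm that FT671 lowers EGFP. Run human USP7 on the same tether alongside, since the fish enzyme's sensitivity is unknown.

6. Establish stable pools and apply each dilution series for 16–24 hours. Express EGFP as a fraction of untreated signal and fit against concentration for the IC50.

7. Repeat with another tethered enzyme, such as USP28, to reveal nonspecific dimming.

These values describe inhibition on an artificial K48-linked substrate in human cells, so embryo doses will need their own titration.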